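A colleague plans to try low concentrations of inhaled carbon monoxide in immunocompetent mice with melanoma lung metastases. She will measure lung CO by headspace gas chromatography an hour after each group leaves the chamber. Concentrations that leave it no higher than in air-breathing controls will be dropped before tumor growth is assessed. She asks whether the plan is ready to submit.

Screening on tissue CO first is routine, but it assumes that every useful exposure leaves a detectable rise. Intravenous CO-116 can slow breast cancer metastases in immunocompetent mice without one. Inhaled CO may behave differently, so this is a reason to check. She should follow tumor growth and weight at every concentration against matched air controls, and measure lung CO early and at one hour, with a tissue-free blank and a CO-spiked homogenate. Submit the plan with the cutoff removed, using CO as support only if it tracks response across concentrations.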